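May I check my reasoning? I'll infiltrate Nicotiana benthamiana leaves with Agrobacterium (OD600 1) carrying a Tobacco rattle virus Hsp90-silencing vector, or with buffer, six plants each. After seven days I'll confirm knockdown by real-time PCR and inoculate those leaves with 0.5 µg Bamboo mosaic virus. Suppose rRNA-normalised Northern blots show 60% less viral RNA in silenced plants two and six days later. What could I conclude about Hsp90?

What catches my eye is that your controls receive only buffer. The silenced plants then differ in three ways: they have less Hsp90, they have had a heavy dose of Agrobacterium, and they carry a replicating Tobacco rattle virus. Could those last two account for a 60% drop?

I think they could. Agrobacterium at OD600 1 induces defence responses in the infiltrated tissue, and you are challenging those very leaves. By day seven, the silencing virus will also have been multiplying there, engaging antiviral responses and possibly competing for host resources. Both would plausibly push Bamboo mosaic virus down, and your effect is only 2.5-fold. Does anything else in the design separate them? Real-time PCR confirms that Hsp90 transcripts fell, but not that this caused the reduction. Normalising to rRNA corrects loading, and both time points and all six plants share the same confounding.

So you could conclude that the treatment as a whole reduces viral RNA accumulation, but you couldn't yet attribute that to Hsp90. I'd repeat it with Agrobacterium at the same density carrying the same vector with a similarly sized non-plant insert, such as a GFP fragment, and check that Tobacco rattle virus levels are comparable. If Bamboo mosaic virus RNA is still lower against that control, and the silenced leaves remain reasonably healthy, you would have good evidence that Hsp90 supports its accumulation.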